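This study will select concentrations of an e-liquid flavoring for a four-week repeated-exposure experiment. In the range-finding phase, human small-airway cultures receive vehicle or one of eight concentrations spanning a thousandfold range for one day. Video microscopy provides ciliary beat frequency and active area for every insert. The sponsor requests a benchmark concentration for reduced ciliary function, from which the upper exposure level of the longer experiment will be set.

Survival will determine eligibility for modeling. An area threshold is insufficient because both video measures can rebound in killed tissue, inflating the benchmark.

Each filmed insert will undergo resazurin, LDH and resistance testing. Inserts below 50% of matched vehicle viability, with corroborating LDH release or barrier collapse, will be omitted from both models and reported as cytotoxic by concentration. Low areas in survivors will be retained. Because this cutoff is provisional, it will be checked against pilot histology and locked, with sensitivity fits at 30%, at 70% and without exclusions.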